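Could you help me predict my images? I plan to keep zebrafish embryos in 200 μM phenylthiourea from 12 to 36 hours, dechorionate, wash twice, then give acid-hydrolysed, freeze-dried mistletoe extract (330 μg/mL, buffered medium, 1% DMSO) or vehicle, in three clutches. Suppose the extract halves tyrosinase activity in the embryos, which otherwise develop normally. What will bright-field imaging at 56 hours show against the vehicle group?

I'll start with the state of the embryos at washout. Melanin normally begins to appear at about 24 hours, so phenylthiourea from 12 hours should leave both groups almost unpigmented at 36. It inhibits tyrosinase reversibly while letting melanophores form, so the images will mostly record pigment made over the following 20 hours.

My first thought is that an aglycone-rich hydrolysate at 330 μg/mL could kill pigment cells, which would also make embryos pale. To explain a clear difference, though, it would have to remove a substantial share of melanophores while sparing everything else. The medium is buffered, the DMSO is tolerable and you specify otherwise normal development, so I think that is unlikely. Toxicity would tend to leave gaps and fragmented cells, whereas inhibition leaves faint cells in their usual places.

I also wonder whether the timing could hide the effect. Residual phenylthiourea would have to keep even the controls blank, which is improbable after dechorionation, two washes and 20 hours in fresh medium. Conversely, the treated embryos could catch up if pigmentation reached its ceiling early, but melanin should still be accumulating at 56 hours after such a late start. The darkest regions, especially the eyes, may understate the difference because they already transmit little light.

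So I expect the extract group to be visibly paler than vehicle in all three clutches. Controls should have dark eyes and distinct black melanophores over the head, yolk and trunk, though they may be lighter than embryos never given phenylthiourea. Treated embryos should show the same pattern with fainter grey-brown cells, somewhat lighter eyes and less area above a fixed darkness threshold. I would expect partial lightening with normal body shape, and not necessarily a 50% change in image intensity, since that does not scale linearly with enzyme activity.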